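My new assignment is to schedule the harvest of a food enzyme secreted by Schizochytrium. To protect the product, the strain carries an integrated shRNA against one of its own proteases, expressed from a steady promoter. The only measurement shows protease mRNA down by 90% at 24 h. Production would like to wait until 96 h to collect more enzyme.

Waiting probably means more protease message. Even steady promoters give waning knockdown in this host, perhaps because it has no RNA-dependent RNA polymerase to boost silencing. Adding one buys back roughly 20% at 96 h, so unless ours has one, I will pencil in 70–75%, from 90 − 20 and 90/1.2. That would leave up to three times as much protease transcript as on day one. The allowance is only a rough inference, so I want a 96 h comparison with the parent before approving the later harvest.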